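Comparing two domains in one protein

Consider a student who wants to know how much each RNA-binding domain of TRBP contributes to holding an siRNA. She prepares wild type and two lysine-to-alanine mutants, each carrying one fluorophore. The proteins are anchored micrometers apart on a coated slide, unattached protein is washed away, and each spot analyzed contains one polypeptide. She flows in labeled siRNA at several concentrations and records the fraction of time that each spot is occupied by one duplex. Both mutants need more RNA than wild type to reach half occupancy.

A ratio of dissociation constants measures a domain's contribution only when the complexes have the same composition. In solution, TRBP can break this condition. Disabling one domain can yield a larger, slower complex despite weaker binding, apparently because the protein multimerizes. A single band in a gel shift would therefore need sizing at several protein concentrations.

On this slide, however, each polypeptide is fixed far from its neighbors, and there is no free protein to recruit. Multimers cannot form. Every scored event involves one protein and one duplex, so the student can proceed directly to the usual calculation.

She fits each variant to occupancy = [RNA]/(Kd + [RNA]), where [RNA] is the free siRNA concentration. She then calculates ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], where R is the gas constant and T is the absolute temperature. At 25 °C, each tenfold increase in Kd corresponds to about 1.4 kcal/mol. She reports each value, with its uncertainty, as the contribution of the disabled contacts in the tethered protein.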